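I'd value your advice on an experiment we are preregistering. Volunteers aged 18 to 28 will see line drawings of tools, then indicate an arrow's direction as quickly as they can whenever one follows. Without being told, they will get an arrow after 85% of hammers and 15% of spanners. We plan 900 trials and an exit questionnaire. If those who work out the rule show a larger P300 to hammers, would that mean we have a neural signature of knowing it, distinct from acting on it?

That result alone wouldn't separate the two, as hammer trials are likely to be your faster trials. In volunteers like yours, the enhancement drops below detection by a strict whole-scalp test in subsets with matched reaction times, and something much like it emerges between fast and slow responses to the same strong cue. It probably indexes putting the cue to use. The picture differs across labs, so preregister this check.

Keep late trials from people who write down the relation, rather than merely ticking the right box. Score the parieto-occipital P300 at 300–600 ms after the drawing, with a single test for every analysis.

For each volunteer, pair hammer and spanner trials with reaction times under 5 ms apart, then under 10 and 15 ms. Also compare their quickest and slowest thirds of hammer trials.

Above all, sample equally few unmatched trials from the same volunteers and compare the effects using confidence intervals. Should both versions lose the difference, the matched null settles nothing.

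If the difference persists after matching, claim cue information beyond speed. If it persists unmatched, clearly shrinks when matched, and quick hammer trials beat slow ones in amplitude, describe it as tied to performance and let the questionnaire establish knowledge.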